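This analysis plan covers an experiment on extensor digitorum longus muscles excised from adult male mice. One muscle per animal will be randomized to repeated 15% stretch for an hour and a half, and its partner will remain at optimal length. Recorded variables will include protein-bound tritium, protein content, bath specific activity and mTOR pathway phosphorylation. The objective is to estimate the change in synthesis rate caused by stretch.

Whether stretch measurably increases synthesis depends on the incubation medium. Signaling can increase without it in Krebs-Henseleit buffer supplemented with glucose and 1× MEM amino acids. All analyzed muscles will therefore be incubated in high-glucose DMEM (25 mM).

The primary outcome will be the within-mouse difference in nmol phenylalanine incorporated per mg protein per hour. Given the sparse supporting evidence, a preliminary run must demonstrate an increase in this outcome. Phosphorylation will not count as validation, and a signaling-only response will trigger a review of the medium before further animals are added.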